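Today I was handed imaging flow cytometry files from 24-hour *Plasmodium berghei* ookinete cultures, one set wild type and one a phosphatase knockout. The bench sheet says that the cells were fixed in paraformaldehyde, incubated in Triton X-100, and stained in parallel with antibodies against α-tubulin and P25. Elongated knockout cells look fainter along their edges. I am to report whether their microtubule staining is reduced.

A rushed average over all P25-positive events would mix ookinetes with round females and arrested zygotes, so poor conversion could pass for a microtubule defect. I need to gate on shape too.

Could the faint cells just be keeping the probe out? That is a concern when Tubulin Tracker Deep Red is added to unfixed, intact ookinetes, which can stay dark unless briefly treated with lysophosphatidylcholine. Reports from different groups disagree, so anyone using that preparation should try it with and without treatment. But these cells were fixed and then exposed to Triton. Their membranes were already open when the antibody arrived, and an extra treatment has no purpose.

I will do the ordinary analysis. I will gate on P25, circularity and aspect ratio without reference to tubulin, confirm that acquisition settings match, and subtract background. Then I will compare peripheral staining in elongated cells, treating each culture as a replicate. If the knockout is consistently fainter, I will report reduced microtubule staining and suggest electron microscopy to see what has changed in the array.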